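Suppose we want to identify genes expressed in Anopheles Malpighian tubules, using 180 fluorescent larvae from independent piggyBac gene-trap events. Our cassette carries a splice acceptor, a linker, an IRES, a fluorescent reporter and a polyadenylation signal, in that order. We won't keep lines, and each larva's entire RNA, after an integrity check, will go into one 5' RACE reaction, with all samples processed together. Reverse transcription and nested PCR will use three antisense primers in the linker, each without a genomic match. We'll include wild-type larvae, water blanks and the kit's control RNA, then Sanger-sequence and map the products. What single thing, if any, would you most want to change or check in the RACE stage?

Each larva provides one reaction, and all 180 are processed together, so the most serious failure is one shared by every sample and discovered only afterward. Degraded RNA is covered by the integrity check. Mispriming on host transcripts and reagent contamination are addressed by the primers' lack of genomic matches, the wild-type larvae and the blanks.

The positive control is less informative. The kit's RNA is amplified with its own primers and is known to contain their binding sites. The larval targets must first be spliced in a mosquito, and they contain the primer sites only if that splicing retains the linker. The kit control could therefore work, and both negatives stay clean, while every experimental reaction fails.

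Fluorescence might seem to guarantee the right transcript, but it shows only that the reporter is expressed. If Anopheles uses a cryptic acceptor within or just beyond the linker, some or all of the primer sites will leave with the intron. Because the IRES initiates translation independently of the upstream reading frame, such a larva could still glow. Losing even one of the three sites could defeat the nested reaction, and since every insertion carries the same cassette, the loss could recur across the collection. Nothing stated shows that this happens, but nothing establishes the actual junction either, and there would be no RNA or line to return to.

The reporter coding sequence, by contrast, must be present in any transcript that produces fluorescence. Priming there requires reverse transcription through the IRES, whose length and structure may reduce yield, but that can be tested beforehand.

The change most worth making is to move the three primers from the linker to the 5' end of the reporter, confirming on a few expendable fluorescent larvae that they recover host–cassette junctions before the 180 are committed.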